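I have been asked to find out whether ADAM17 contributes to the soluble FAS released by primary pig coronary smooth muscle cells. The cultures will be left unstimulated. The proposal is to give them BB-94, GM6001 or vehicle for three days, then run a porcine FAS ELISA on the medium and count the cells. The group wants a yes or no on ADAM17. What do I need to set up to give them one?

I need a plan for a weak drug effect, because that would not justify a no. In resting primary human vascular smooth muscle cells, these two drugs barely lower soluble FAS, yet ADAM17 knockdown lowers it. That is one receptor in one cell type, at one dose of each drug, so in pig cells it is something to check for.

If inhibition is weak, I will do the following.

1. I will transduce separate cultures with two independent lentiviral shRNAs against pig ADAM17 and a non-targeting control, at one infectious unit per cell with magnetic assistance.
2. I will culture for 48 hours, select for 48 hours in 1.2 µg/ml puromycin, and allow 48 hours of recovery. That dose needs checking in pig cells first.
3. I will confirm depletion by western blot.
4. After another 72 hours, I will measure FAS in the medium and divide by cell number. A lysate blot won't do, since release can fall without cellular FAS visibly rising.
5. Alongside replicate knockdowns, I will run controls with 10 µM BB-94 or vehicle, matching solvent, medium changes and timing. I will also measure a known ADAM17 substrate and distrust a negative from any treatment that fails to suppress it.

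If both hairpins clearly beat the drug, the screen understates ADAM17 dependence, though I won't know why. If both treatments work, ADAM17 stays. If only the drug works, I will consider other metalloproteinases, and if neither does, other release routes.

Is knockdown sure to work? No. It is a workable procedure, but it has not been shown to outperform inhibitors under matched conditions. Even a clear drop could be indirect, so claiming cleavage would take tests of splice forms, vesicles and rescue. Still, it could save us from discarding a contributor. I will order the hairpins with the drugs.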